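If plasma still neutralises HIV after exposure to the lone envelope subunit gp120, a hasty reader concludes that its antibodies ignore that subunit's N332 sugar site. Yet antibodies against this site often escape capture, possibly because they prefer the assembled envelope, or because the manufactured subunit carries different sugars.

Biochemists can be similarly misled by the synaptic proteins gephyrin and collybistin. In plain buffer, gephyrin trimers and a shortened collybistin leave a sizing column separately. Larger gephyrin assemblies or brain lipids allow a complex, probably by favouring contact between gephyrins. In both cases, a simplified preparation hides a real interaction.

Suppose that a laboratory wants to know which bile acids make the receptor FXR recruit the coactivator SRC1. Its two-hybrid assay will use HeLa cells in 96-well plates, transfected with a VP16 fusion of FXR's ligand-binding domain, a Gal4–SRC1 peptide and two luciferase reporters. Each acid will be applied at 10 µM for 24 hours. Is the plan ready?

Here too, a protein is being tested outside its usual assembly, where neighbours can supply contacts or steady its shape. FXR resembles the lone subunit, and its regular partner, RXR, corresponds to gephyrin's missing support. The cells have some RXR, but probably too little for overexpressed FXR. Real agonists such as chenodeoxycholic acid can therefore be written off.

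The plan needs an RXR comparison, even though Gal4 takes care of binding DNA. Pilot it with and without about 5 ng of unfused RXRα plasmid per well, alongside 5 ng of each fusion, balancing DNA with empty vector. Test vehicle, obeticholic acid and a weaker agonist. Then titrate RXR, and use the lowest dose that gives a clear, reproducible response for the whole panel.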